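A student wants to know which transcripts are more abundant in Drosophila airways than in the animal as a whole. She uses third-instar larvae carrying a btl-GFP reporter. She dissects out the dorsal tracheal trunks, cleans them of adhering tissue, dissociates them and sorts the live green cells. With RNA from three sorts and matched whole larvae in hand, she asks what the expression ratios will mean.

A sorted profile averages all the fluorescent tissues entering the machine. If trachea supplies fraction p of sorted RNA and f of whole-animal RNA, a trachea-exclusive transcript is enriched roughly p/f.

Starting from whole embryos lowers p, because btl also labels midline, amnioserosa, lateral ectoderm and endoderm. Here, however, only cleaned tracheal trunks were dissociated, so fluorescence elsewhere cannot contribute. Thus p approaches one, and enrichment approaches 1/f.

She should normalise her libraries, divide sorted by whole-larva expression, test across replicates, and read high ratios as dorsal trunk enrichment in the usual way.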